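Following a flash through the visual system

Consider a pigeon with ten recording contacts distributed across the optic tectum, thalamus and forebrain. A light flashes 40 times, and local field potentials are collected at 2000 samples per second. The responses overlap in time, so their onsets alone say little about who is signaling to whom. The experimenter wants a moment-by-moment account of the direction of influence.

The decisive choice is when to combine the repetitions. Combine them after estimating connectivity. Pooling them within one General Linear Kalman Filter looks economical, but at this rate, customary adaptation constants let the many lag coefficients follow noise. The true driver can disappear among false connections, and goodness of fit gives no warning.

First multiply the longest expected delay by the sampling rate Fs to obtain the order; 6 ms calls for twelve lags. Next, filter each flash's epoch with both adaptation constants at 0.02–0.05. Convert its lag matrices using A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs). Finally, average the squared partial directed coherence from j to k, |A_kj|² / Σ_m |A_km|², across flashes and the band of interest.

The resulting peaks trail the underlying events. Where timing is paramount and delays are known, pool instead after low-pass filtering and downsampling to about 500 Hz, cutting the order proportionally.

Support for these numbers is limited. Confirm that the network survives nearby settings and that its latencies suit the pathway.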